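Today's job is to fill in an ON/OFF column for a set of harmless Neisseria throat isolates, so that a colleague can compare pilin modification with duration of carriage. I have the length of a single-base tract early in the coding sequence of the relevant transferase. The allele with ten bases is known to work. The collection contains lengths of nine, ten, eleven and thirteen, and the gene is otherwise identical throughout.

I can predict ten ON and the frameshifted nine and eleven OFF. Thirteen is tempting because it keeps the frame, but it also inserts a residue, and that alone can inactivate a transferase. Evidence for this is limited to one enzyme, so mine needs testing. I will label thirteen "in frame, function unresolved" and leave its binary value missing. Then I will assay denatured pilin from several independent carriers beside active and frameshifted controls, confirming tract lengths and pilin expression. Consistent modification earns an ON, and consistent absence earns an OFF.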